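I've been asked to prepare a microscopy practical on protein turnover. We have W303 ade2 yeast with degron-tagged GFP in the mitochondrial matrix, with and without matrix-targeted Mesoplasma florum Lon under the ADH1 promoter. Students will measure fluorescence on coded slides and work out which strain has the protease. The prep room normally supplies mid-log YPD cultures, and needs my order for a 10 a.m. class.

With the usual cultures, the slides would probably look alike. In ade2 yeast, this protease degrades its target detectably only once adenine runs low and growth slows, even with ADH1 driving it. I'll order synthetic medium with 19 mg/L adenine, inoculated from fresh colonies at 5 p.m. and shaken at 30°C for the 17 hours until class. My order must say that nobody should dilute the cultures that morning or add adenine to keep them white. Reddening signals the depletion I need. I'll check for GFP loss before handing out slides.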